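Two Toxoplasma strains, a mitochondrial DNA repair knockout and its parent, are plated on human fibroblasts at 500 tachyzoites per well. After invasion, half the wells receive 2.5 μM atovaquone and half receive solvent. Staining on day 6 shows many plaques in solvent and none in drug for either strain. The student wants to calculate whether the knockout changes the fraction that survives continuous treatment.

The usual day-6 ratio scores slow survivors as dead. Plaque count equals viable invaders × surviving fraction × fraction of survivors already visible. Dividing by solvent counts cancels the first factor, but gives survival only when the last approaches one.

Therefore, incubate longer in drug, since a pulse measures recovery instead. Check spare wells for healthy vacuoles, fix solvent plates on day 6, and fix both treated strains around day 12. Percent survival is 100 × treated plaques / solvent plaques. That timing rests on one lineage, so confirm it with spares.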